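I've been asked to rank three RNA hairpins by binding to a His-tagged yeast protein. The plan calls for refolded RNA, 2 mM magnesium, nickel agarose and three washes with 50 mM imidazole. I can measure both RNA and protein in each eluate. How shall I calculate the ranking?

RNA over protein is tempting, but my would-be standard takes part in the reaction. A standard that varies with the sample puts its own behaviour into every score. I remember that a control viral envelope can fail in particular cell lines, probably at its own entry step, inflating whatever is divided by it.

Here the eluted protein might vary by hairpin. Protein partners can improve a His-tagged bait's retention during imidazole washing. I can only suspect that RNA might, but division would then penalise my best binders and blur the ranking.

I'll fix protein input, resin and washes, subtract each hairpin's protein-free background, and rank bound RNA at matched doses. Recovered protein gets its own plot, beside a no-RNA control. It becomes a denominator only if replicates show that neither hairpin nor dose shifts it.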